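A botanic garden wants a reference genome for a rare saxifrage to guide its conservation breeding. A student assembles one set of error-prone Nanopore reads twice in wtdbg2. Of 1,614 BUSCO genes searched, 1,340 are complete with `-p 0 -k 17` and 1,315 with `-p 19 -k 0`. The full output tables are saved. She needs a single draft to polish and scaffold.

Paired drafts like these arise because wtdbg2 can find read overlaps using either ordinary k-mers or k-mers with homopolymers collapsed. Each may assemble regions that the other misses.

**Question 1. Do the totals justify dropping the second draft?**

No, because totals conceal which genes are present. She should compare identifiers from identical BUSCO runs and align the drafts to see whether either crosses the other's breaks.

**Question 2. Suppose 1,250 genes are complete in both. What could she gain, and how?**

The weaker draft alone holds 1,315 − 1,250 = 65, so the gain is at most about 65/1,614, or four percentage points. She should try quickmerge, making the 1,340-gene draft the query and setting `-ml 10000` and `-l` near the other's N50.

**Question 3. When should she trust the product?**

It should exceed both equally polished inputs in completeness and contiguity, without inflated size or duplication. The benefit is not established for plants, so she should also compare another assembler. After polishing and haplotig purging, short-read k-mers can expose missing content and Hi-C can expose false joins.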